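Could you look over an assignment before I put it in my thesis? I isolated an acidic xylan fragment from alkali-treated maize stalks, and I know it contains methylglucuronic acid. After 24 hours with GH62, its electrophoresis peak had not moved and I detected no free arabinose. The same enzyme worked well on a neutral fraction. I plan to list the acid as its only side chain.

That assignment could omit an arabinose that is really there. Methylglucuronic acid or another arabinose on the neighbouring xylose can protect it from fully active GH62, even through a long digest.

Treat a fresh aliquot with GH51, which can remove such residues, and compare it with untreated and GH62-treated material. A shift and free arabinose with GH51 alone would point to arabinose beside another decoration. Confirm the position by NMR or tandem mass spectrometry. Published experience is mixed, so also try both preparations on standards with isolated and adjacent side chains.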